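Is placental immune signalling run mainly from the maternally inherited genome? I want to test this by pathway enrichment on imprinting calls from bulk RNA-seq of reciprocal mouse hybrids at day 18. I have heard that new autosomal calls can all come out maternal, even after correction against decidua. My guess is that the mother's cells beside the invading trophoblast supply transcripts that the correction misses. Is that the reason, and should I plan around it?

Probably, and yes, plan around it. In some crosses the surviving novel calls are indeed all maternal, while validated autosomal genes divide evenly. Many of the candidates are expressed in maternal cells near invasive trophoblast. Your explanation is not settled, though, because most are also upregulated in the fetal invasive cells, where some might really be imprinted. Tfpi2 and Tnfrsf23 are imprinted and expressed at that same interface.

Feeding every corrected call into your test therefore risks crediting the mother's own immune transcripts to the fetus.

Handle the X separately, then compare the parental split of novel and validated autosomal calls. Look up each new maternal gene in a single-cell or spatial atlas of the same stage. A balanced set absent from maternal cells can proceed to normal validation. A nearly all-maternal set, or expression in maternal interface cells, leaves those calls unresolved. For a crucial cytokine or receptor, try purified trophoblast, and admit the gene only if its fetal transcripts remain biased.

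Run the enrichment without the unresolved genes and list them separately.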